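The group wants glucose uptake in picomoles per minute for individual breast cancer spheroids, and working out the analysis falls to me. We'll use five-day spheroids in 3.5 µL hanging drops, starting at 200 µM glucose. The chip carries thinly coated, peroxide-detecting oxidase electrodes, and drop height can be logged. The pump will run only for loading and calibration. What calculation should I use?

During the measurement, nothing will carry off the molecule that actually produces the signal. Whenever that molecule is a reaction product with a long lifetime, one reading reflects two unknowns: how much substrate is left, and how much product has been stored up.

Mine are glucose and hydrogen peroxide. Simply dividing by the calibration slope would credit stored peroxide to glucose, and my picomoles per minute would come out low.

Peroxide doesn't build up enough to matter in every setup, so first I'll record under our intended conditions with enzyme-free, hydrogel-coated electrodes and tissue-free drops. If the peroxide current is minor and the blanks are right after allowing for evaporation, the slope will do.

If it's substantial, peroxide gets its own term. I'll find its clearance constant, kP, by stopping flow on peroxide alone, then record spheroids for hours, calibrating before and after. From drop height I'll fit V(t) = V0 − Et, and correct background-subtracted current as y = I·V/V0. Fitting y = a·exp(−kP·t) + c·exp(−kt) gives the glucose constant, k. The enzyme accounts for roughly S/(F·V0), where S is the calibration slope and F is Faraday's constant, and the remainder is the tissue constant, kS. I'll calculate uptake as kS·C0·V0·exp(−kt), with C0 the starting concentration, and check it against glucose assays of harvested drops before reporting absolute rates.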